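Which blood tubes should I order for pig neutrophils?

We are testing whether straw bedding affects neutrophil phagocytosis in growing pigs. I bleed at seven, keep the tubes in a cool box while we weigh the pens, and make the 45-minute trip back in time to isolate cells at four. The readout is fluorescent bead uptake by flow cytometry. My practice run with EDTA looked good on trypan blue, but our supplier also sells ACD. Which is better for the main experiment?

Best answer: Your nine-hour wait matters much more than the tube. Neutrophils undergo apoptosis in cold blood with either anticoagulant. Going by cattle, you could have about a fifth dead or dying at six hours and a third or more at twelve. Trypan blue misses much of this because early apoptotic cells still exclude dye.

Start isolation within three hours of bleeding the first pig. Allowing 45 minutes for travel, 20 for packing and handover, and 25 as a margin leaves 90 minutes for bleeding. Send someone back with the tubes while the others weigh. Alternatively, weigh first and bleed just before leaving, provided the interval from feeding stays constant. Mix the bedding groups through the bleeding order and log each delay.

Three hours is a working limit drawn from very few cattle, so test it in your pigs. Isolate one of a pair of tubes immediately and the other at your longest delay. Use a granulocyte marker with annexin V and propidium iodide, exclude only debris by scatter, and divide double-negative neutrophils by all neutrophils. Check bead uptake and each preparation's viability.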